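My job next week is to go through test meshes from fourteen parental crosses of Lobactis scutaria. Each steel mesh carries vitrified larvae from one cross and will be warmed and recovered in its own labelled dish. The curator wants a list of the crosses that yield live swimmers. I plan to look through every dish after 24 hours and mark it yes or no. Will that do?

I would be wary if she wanted percentage survival. These larvae come off the mesh at about a third to a half of normal volume, likely because they break into swimming pieces, so one larva might be counted repeatedly. But each dish contains just one cross, and any piece belongs to the same cross as the larva it came from. Whole or broken, a swimmer earns the right cross a yes, and measuring it would change nothing. I will check for normally shaped, directional swimmers and list every cross that has any.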